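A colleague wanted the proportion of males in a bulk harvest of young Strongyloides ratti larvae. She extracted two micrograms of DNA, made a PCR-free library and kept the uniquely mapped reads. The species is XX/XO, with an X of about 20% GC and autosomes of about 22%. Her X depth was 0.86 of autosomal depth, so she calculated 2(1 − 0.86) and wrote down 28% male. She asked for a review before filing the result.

Her calculation is appropriate. The concern with this species arises when libraries are amplified, because PCR can lose the most AT-rich fragments and the X has more of them. Females alone may then give a ratio near 0.7, and the pool's ratio must be divided by a female baseline before use.

Her library was PCR-free, so the step responsible for that loss never took place. The ordinary expectations of 1 for females and 0.5 for males apply, and 0.86 corresponds to 28% males, provided that each larva contributed a similar amount of DNA. Borrowing a baseline from amplified libraries would be a mistake and would give her a negative male fraction.

Laboratories differ in how much coverage bias they see, so a quick plot of autosomal depth against GC is a sensible part of her routine quality checks. It should be roughly flat over the range that both the X and the autosomes occupy. She needs no further libraries and can file 28%, noting the assumption of equal contributions.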